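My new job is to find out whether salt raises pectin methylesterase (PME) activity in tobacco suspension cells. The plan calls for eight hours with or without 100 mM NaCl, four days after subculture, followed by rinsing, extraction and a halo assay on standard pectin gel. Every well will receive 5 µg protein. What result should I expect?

Slower growth in salt could mean less material, but loading by protein takes care of that. I'm more bothered that the condition under test gets rinsed off before the enzyme is measured. Wherever a catalyst is tuned reversibly by its bath, giving all samples the same bath erases the tuning and leaves only differences in stock.

For these cells, the gel replaces the salty culture medium, so I suspect I'll see matching halos even if PME was busier in the flask. Arabidopsis seedling extracts miss the response in this way, probably because salt stimulates enzyme already in the wall. Tobacco might also make more enzyme, but I couldn't call a match "no response".

I'll make three independent extracts per condition with 500 mM KCl and no NaCl, then divide each between ordinary gel and gel supplemented with 100 mM NaCl, matching volumes and including boiled controls. Direct activation should enlarge the halos on the supplemented gel. I'll also save cells from each flask for wall blots with the 2F4 antibody, which should show more de-esterified pectin if the effect operates in living cells.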